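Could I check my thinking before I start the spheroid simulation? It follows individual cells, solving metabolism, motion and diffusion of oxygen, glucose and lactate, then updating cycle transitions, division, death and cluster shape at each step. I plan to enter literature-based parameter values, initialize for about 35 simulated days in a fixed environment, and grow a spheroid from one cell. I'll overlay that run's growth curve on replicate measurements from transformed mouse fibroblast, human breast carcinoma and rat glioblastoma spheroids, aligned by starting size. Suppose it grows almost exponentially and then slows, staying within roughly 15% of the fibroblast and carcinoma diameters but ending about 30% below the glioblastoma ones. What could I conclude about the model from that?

I first wonder how much the match would owe to the particular parameter values. Published cycle times and uptake rates vary widely, and another plausible set could move the curve. Viable rim thickness scales roughly as the inverse square root of consumption, so doubling uptake would thin it by about 30%. That would matter if I were claiming a precise fit to one line, or had picked values after seeing the data. But you are fixing them beforehand and aligning only the starting size. Other values fitting better or worse wouldn't undo the finding that an independently chosen set gives realistic growth.

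Next I ask whether one run could be lucky. Random division and death matter most when there are only a few cells, where they mainly shift the curve in time. Aligning by size removes most of that shift, and with thousands of cells I'd expect the remaining fluctuations in diameter to be well below 15%.

I also ask how demanding the comparison is. Almost any model that confines proliferation to an outer rim gives fast growth followed by slowing, so the shape says little about the metabolic details. Getting the size and timescale about right without fitting is more informative, although 15% in diameter still allows roughly 0.6 to 1.5 times the measured volume. A 30% shortfall means about a third of the glioblastoma volume, which is substantial but unsurprising for a generic parameter set.

I would conclude that the model reproduces the general course of spheroid growth, agrees approximately with the fibroblast and carcinoma lines over the measured range, and underpredicts the glioblastoma line. That is a reasonable first validation of a generic model. It wouldn't establish that each internal mechanism is right, or tell me whether the glioblastoma gap reflects different parameters or missing biology. I'd go ahead as planned.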